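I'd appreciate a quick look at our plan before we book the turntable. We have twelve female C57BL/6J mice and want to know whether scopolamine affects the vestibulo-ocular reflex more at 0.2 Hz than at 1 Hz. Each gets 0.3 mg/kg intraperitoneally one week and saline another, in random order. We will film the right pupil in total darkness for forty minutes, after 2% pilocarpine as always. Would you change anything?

Yes, add brimonidine 0.2%/timolol 0.5% in both weeks and at any baseline, keeping conditions matched. Scopolamine occupies pilocarpine's receptors, so the pupil may stay untrackably wide. Brimonidine helps by cutting noradrenaline release at the dilator.

Try 1–2 μL at injection, follow with equal pilocarpine five minutes later, and wick after each. Start filming about 15 minutes afterwards. This schedule is unvalidated and the benefit anecdotal, so rehearse it under scopolamine in darkness, measuring diameter. Also check in saline-treated mice that alertness and gain match those with pilocarpine alone.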